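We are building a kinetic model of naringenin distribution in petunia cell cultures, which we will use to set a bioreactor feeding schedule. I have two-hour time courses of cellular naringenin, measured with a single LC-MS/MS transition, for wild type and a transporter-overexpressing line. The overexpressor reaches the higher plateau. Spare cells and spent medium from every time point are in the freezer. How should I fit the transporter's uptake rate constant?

Hold off on fitting, because these curves do not establish the sign of the transport term. Plant cells commonly glycosylate flavonoids, and your assay follows only the parent. An exporter can produce a higher free plateau while emptying a larger conjugated pool. Evidence for this reversal is narrow and its frequency is unknown, but your frozen samples let you check.

1. Scan fed and unfed wild-type extracts for derivatives, especially hexose additions of 162.053 Da.
2. Measure naringenin and every conjugate you find in acidified methanol extracts and matching media, calibrating conjugates with a glycoside standard such as prunin.
3. At each time, express the cellular sum, C, and the medium sum, M, in moles per culture. Verify that (C + M)/dose is similar between lines.
4. Plot C/(C + M). Give the model an efflux term if the overexpressor retains less and its medium holds more, or an influx term for the opposite pattern. Overlapping curves would suggest changed metabolism or compartmentation.

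Then fit with a separate conjugate pool. Treat the transport constant as apparent, since these data cannot identify the species carried.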